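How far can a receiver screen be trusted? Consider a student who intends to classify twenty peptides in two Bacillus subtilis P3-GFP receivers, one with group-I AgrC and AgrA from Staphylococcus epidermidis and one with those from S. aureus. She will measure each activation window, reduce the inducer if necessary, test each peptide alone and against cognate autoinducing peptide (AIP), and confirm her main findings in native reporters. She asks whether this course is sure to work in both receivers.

She can expect it to work in the S. epidermidis receiver. In the S. aureus receiver, two of its steps need checking as she goes. In both, it improves on single additions, because a minority of native inhibitors activate receivers alone and would be mistaken for agonists.

The first step is to read uninduced cells, induced cells, and induced cells with cognate AIP. The window is the last reading divided by the middle one. It exceeds thirtyfold in the S. epidermidis setup. That performance belongs to the whole combination of agr proteins, P3 promoter, medium and inducer level, which she should copy intact. In the S. aureus receiver at 1% xylose, the window is about twofold, with high background caused mainly by basal AgrA activity.

The second step, if the window is narrow, is to lower the xylose. This is the first adjustment to try, and she must remeasure to see whether it helps. She should also rerun known inhibitors, since most become weaker at 0.1% xylose in B. subtilis carrying the entire S. aureus agr operon.

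The third step is to test all twenty peptides alone and in competition. For S. epidermidis, she should set 1 µM candidate against 200 nM S. epidermidis AIP-I in TSB with 0.01% xylose and read at 24 hours. Agonists remain agonists, while inhibitors lower the AIP-I response even if they activate alone. A peptide that does both may be a partial agonist in that reporter. For S. aureus, she must first show that known inhibitors reduce the cognate response, because AIP-III fails to inhibit the AIP-producing whole-operon strain.

The final step is confirmation in the native species, which every claim of native activation requires. She should proceed with the S. epidermidis screen, pilot the S. aureus controls, and move that half of the work to a native reporter if they fail.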